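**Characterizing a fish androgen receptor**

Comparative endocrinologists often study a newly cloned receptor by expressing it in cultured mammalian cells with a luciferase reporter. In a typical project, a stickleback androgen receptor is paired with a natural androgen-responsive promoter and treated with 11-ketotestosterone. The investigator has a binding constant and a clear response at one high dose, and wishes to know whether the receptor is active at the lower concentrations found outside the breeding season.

Those measurements cannot predict low-dose activity, because the promoter helps set the hormone requirement. With human receptor in COS-7 cells, for example, the PSA promoter can be strongly active at 10 nM dihydrotestosterone yet nearly idle at 1 nM, where tandem response elements work well. This pattern is not seen by every laboratory and needs checking for each species and ligand.

Titrate the natural promoter and a tandem-element reporter together, from vehicle to plateau, adding doses wherever the signal climbs. If only the tandem reporter responds at low doses, the receptor is active and the natural promoter probably limits detection.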